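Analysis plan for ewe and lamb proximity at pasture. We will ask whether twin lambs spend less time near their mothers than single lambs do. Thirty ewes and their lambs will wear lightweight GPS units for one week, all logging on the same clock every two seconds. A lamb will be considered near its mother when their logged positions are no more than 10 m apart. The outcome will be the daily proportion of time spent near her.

We will score proximity directly from the logged positions and analyse that single measure. A comparison of raw and interpolated rates is called for when sparse fixes are filled in with a movement model, because some pairs can lose contacts, as happens in mule deer and some wild pigs tracked half-hourly. Here, simultaneous positions arrive every two seconds and none will be predicted, so that source of loss is absent.

The analysis will proceed as follows.

1. We will check all units at measured separations in the pasture before fitting them, and allocate them at random so that differences between units are not tied to litter size.
2. We will exclude gathering and handling periods, records from detached units, and positions requiring implausible speeds. These rules will be set before twins and singles are compared.
3. Each lamb's records will be matched to its mother's by time. Moments when either unit lacks a valid position will be left out of both the numerator and the denominator.
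4. We will compute the straight-line separation in metres at every matched moment. The daily outcome will be the number of separations at or below 10 m divided by the number of matched moments.
5. We will summarise coverage by animal and hour of day, to confirm that twins and singles are observed over comparable periods.
6. Daily proportions will enter a mixed model with litter size and lamb age as predictors, and with ewe, lamb and day as random effects. This accounts for twins sharing a mother and for repeated measurements. Individual fixes will not be treated as independent replicates.

The primary result will be the difference between twins and singles in directly recorded time near the ewe, with its 95% confidence interval.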